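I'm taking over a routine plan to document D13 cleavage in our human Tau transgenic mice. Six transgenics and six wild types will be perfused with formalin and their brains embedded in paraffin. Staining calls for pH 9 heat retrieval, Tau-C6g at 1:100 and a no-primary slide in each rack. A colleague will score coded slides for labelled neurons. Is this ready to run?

The whole claim rests on one antibody picking out one fragment in unseparated tissue. Whenever that is so, anything else the antibody binds gets scored too. Omitting the primary only tests the detection reagents, and coding the slides only keeps the scorer honest.

With this protocol, Tau-C6g stains even wild-type brain, whose Tau has no epitope for it. What it binds is unknown. We could have clean controls and consistent neuronal labelling without any cleaved Tau, and we'd have fixed all the tissue needed to find out.

The plan needs changing, because these slides won't demonstrate D13 cleavage. I'll drop the formalin perfusion, freeze half of each brain, and homogenize it in RIPA with protease and phosphatase inhibitors. On a denaturing gel, 20 µg of each lysate will go beside recombinant human Tau, both intact and digested (200 ng with 330 ng of active Caspase-6, at 37°C, for one and four hours). A light-chain-specific secondary will keep mouse heavy chains from confusing the Tau region.

I'm looking for a Tau-sized band that neither wild-type lysate nor intact Tau gives. This blot is unproven for cleavage in living mice and can overlook cut Tau from brain, so the revised plan will state that a missing band settles nothing.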